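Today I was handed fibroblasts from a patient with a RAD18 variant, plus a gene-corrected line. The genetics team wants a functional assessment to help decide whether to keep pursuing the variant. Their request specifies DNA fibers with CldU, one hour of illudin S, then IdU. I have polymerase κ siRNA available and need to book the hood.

I could wrongly clear this variant by labeling straight after treatment, because illudin S takes hours to show its full effect. I'll give CldU for 30 minutes, treat, wash, and wait three hours in drug-free medium before 30 minutes of IdU. That sacrifices connected tracks, so I'll divide the IdU median by the CldU median and compare with equally timed vehicle dishes. Three hours isn't a proven optimum. I'll first test zero, one and three, keeping the shortest wait that clearly separates corrected cells with and without polymerase κ depletion.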